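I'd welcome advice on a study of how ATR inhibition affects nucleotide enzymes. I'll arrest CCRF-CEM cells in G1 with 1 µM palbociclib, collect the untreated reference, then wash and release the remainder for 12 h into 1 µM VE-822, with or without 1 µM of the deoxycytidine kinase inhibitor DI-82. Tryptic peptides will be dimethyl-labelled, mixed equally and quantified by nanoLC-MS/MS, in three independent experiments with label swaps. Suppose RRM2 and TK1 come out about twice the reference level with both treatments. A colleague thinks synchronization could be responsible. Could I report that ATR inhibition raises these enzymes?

Your dimethyl ratios will measure protein abundance in released, drug-treated cells relative to cells still arrested in G1. Those samples differ in cell-cycle position as well as ATR activity, so consider what you would see if VE-822 did nothing.

RRM2 and TK1 are E2F targets that are scarce in G1, when they are also targeted for degradation, and accumulate as cells enter S phase. Palbociclib holds them low, and twelve hours after washout many of your cells should be in S phase. Release alone could easily give a twofold rise or more. Your colleague's concern therefore holds, without requiring any unusual lasting effect of palbociclib. Agreement between the two treatments doesn't help, because both share the release, and label swaps cannot remove a biological difference.

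Even the direction of the drug effect could be wrong. ATR signalling supports RRM2 accumulation during S phase, so inhibition may blunt the normal rise. If vehicle-treated cells rose fourfold, for example, your twofold result would mean that VE-822 had halved the level.

You couldn't report that ATR inhibition raises these enzymes, only that they are higher after release in the presence of the inhibitors than during G1 arrest. The likeliest cause is S-phase entry. Add a vehicle-treated culture released for the same 12 hours and use it as your reference, ideally with a DI-82-only arm too. Measure DNA content and EdU incorporation in each, so you can tell altered enzyme regulation from altered progression through the cycle.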